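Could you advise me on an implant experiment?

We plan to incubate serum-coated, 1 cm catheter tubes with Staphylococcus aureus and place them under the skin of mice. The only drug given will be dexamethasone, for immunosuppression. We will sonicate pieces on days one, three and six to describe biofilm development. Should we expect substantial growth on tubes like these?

Yes, for the following reason. Enclosed targets make me cautious, because anything applied from outside may miss them and seem to have done nothing. A healed tadpole tail, for instance, keeps staining reagents out of its central rod, so an active gene looks silent. Subcutaneous tubes similarly plug with tissue and immune cells, probably shielding their bacteria from antibiotics. Treatment studies therefore use split pieces, placed lumen down.

That error requires an antimicrobial that has to get inside. You are giving none, and dexamethasone acts on the mouse. For biofilm formation alone, intact tubes work well, and sonication recovers the bacteria within them.

Keep the tubes whole. Inoculate with about 10⁶ cells/mL for 90 minutes at 37°C, rinse and implant. Expect good growth, with counts levelling off at roughly three days.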